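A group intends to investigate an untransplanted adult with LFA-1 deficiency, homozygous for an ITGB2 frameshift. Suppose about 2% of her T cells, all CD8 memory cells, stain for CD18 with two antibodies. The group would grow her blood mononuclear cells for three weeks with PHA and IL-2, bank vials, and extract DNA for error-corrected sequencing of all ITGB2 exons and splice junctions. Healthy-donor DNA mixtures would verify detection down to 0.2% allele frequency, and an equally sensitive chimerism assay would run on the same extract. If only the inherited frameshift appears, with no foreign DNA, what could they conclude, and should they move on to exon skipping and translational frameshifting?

Staining with two antibodies, confined to CD8 memory cells, suggests that one or a few clones have regained CD18, plausibly through somatic reversion. If each positive cell has one repaired allele, 2% of T cells corresponds to about 1% of T-cell alleles. That is only five times the verified detection limit, and it describes the blood on the day it was drawn.

The DNA would come from a different population, namely whatever grows during three weeks in PHA and IL-2. T cells do not expand equally under those conditions. CD8 memory clones with a long history of stimulation, plausible in an adult with recurrent infections, may divide poorly or die while other cells multiply. Restored LFA-1 might instead give them an advantage, but nothing stated establishes which effect would win. Falling just three doublings behind would take a 1% allele to roughly 0.13%, below the limit.

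The donor mixtures show that the sequencing can detect a rare allele present in the tube, but they cannot show that the relevant cells survived. The chimerism assay shares that weakness because it uses the same extract, so maternal or transfusion-derived cells could have disappeared too. A double negative would mean only that neither a sequence change nor foreign DNA was detectable in the culture. It would not exclude either in the cells that stained. Exon skipping and translational frameshifting would gain little support, especially as they would still need to explain why expression is confined to one small subset.

The group should not move on from that result. They should sort CD18-positive CD8 memory cells from uncultured blood, alongside their CD18-negative counterparts, and run both assays on those fractions. A repaired allele should approach 50% in a pure clonal positive fraction, so a few thousand cells should suffice. A frame-restoring change enriched there would support reversion, while a foreign genotype would indicate chimerism. If the positive cells prove to be her own and carry only the inherited frameshift, RNA and translational mechanisms become the sensible next step.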